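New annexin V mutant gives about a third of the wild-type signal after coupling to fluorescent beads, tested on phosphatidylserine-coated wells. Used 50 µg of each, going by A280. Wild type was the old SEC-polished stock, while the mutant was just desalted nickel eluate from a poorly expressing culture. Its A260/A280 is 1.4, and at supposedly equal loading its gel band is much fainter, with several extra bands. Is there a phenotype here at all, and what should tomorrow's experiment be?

There's no evidence of a phenotype yet. Pure protein has an A260/A280 near 0.6, so 1.4 indicates nucleic acid inflating your A280, and the gel confirms that you coupled much less annexin, along with competing contaminants.

Tomorrow, I'd clean up the mutant and repeat at matched input:

1. Treat with Benzonase and 2 mM MgCl2 for 30 minutes. Rebind to a little nickel resin, wash with 1 M NaCl and 20 to 30 mM imidazole, and elute.
2. Run SEC in calcium-free HEPES saline, looking for one dominant band and a ratio below about 0.7.
3. Quantify by densitometry against a wild-type dilution series. Include the old mutant prep to see how much you originally added.
4. Couple both in parallel at the same protein-to-bead ratio, scaling down if needed, and check loading with an anti-annexin antibody.
5. Titrate equal bead numbers on phosphatidylserine in 2.5 mM calcium, with EDTA and phosphatidylcholine controls.

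If the gap closes, it was the prep. If it persists at matched loading, titrate calcium with the soluble proteins to separate a binding defect from a coupling effect. Should you have too little to purify, try that soluble assay with band-matched amounts and antibody detection while growing a larger culture at 18 °C.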